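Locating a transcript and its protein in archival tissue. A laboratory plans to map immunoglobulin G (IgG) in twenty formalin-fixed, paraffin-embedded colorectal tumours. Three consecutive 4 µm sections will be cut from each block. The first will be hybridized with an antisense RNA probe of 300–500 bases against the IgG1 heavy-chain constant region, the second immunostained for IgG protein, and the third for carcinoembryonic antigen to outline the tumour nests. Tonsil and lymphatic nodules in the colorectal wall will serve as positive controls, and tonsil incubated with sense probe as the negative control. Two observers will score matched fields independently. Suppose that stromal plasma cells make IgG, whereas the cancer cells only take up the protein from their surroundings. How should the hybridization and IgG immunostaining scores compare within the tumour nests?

Consider what a cancer cell in your scenario experiences. It sits in interstitial fluid containing IgG from blood and nearby plasma cells, and takes some in without transcribing the gene. After resection it becomes ischaemic, and then formalin fixes its contents in place. A delay could degrade RNA or let more IgG leak into damaged cells, but neither would give it heavy-chain message. Degradation would mislead you only if severe enough to hide real transcription, and strongly hybridizing stromal plasma cells on the same section will argue against wholesale loss.

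Could the probe stick to tumour cells anyway? Sense probe on tonsil doesn't directly test that, and mucin or necrotic debris can hold reagents. However, to erase the expected difference, background would have to resemble cytoplasmic signal across viable nests. That is unlikely with a 300–500 base probe and stringent washes. Its likeliest cross-hybridization partners are the other IgG subclass transcripts, which these cancer cells also lack. A sense-probed tumour section would settle any doubtful staining. An occasional plasma cell inside a nest will be truly positive, but should appear as an isolated, intense cell that you can distinguish using morphology and the adjacent carcinoembryonic antigen section.

You should therefore see discordant scores within the nests: hybridization negative or at background, and IgG immunostaining positive, probably patchy and weaker than in plasma cells. Stromal plasma cells should be positive by both methods. Protein without message in the cancer cells is the pattern expected from uptake.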